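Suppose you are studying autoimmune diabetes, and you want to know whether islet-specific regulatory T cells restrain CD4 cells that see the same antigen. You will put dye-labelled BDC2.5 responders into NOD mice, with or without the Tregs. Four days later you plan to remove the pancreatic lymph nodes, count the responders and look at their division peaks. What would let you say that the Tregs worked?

Remember that cells enter and leave a lymph node as well as dividing in it. In mouse coronavirus encephalitis, antigen-specific Tregs produce a day 3 node with more responders, and more divided ones, while the spleen and brain have fewer. Someone looking only at that node would say the Tregs were helping the response.

We don't know that this happens in diabetes, so make a modest change. Keep your day 4 harvest and take the spleen from the same animals. Gate out the transferred Tregs, use counting beads to get responders per organ, and compare the dye profiles at both sites.

Now you have a basis for deciding. If the mice given Tregs have fewer responders that have divided less, in both node and spleen, you have evidence of suppression on day 4, and you can report it. If the two sites conflict, or neither shows a fall, hold off on saying that the Tregs failed or made things worse. Add groups for days 5 and 6, and judge the three days together.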